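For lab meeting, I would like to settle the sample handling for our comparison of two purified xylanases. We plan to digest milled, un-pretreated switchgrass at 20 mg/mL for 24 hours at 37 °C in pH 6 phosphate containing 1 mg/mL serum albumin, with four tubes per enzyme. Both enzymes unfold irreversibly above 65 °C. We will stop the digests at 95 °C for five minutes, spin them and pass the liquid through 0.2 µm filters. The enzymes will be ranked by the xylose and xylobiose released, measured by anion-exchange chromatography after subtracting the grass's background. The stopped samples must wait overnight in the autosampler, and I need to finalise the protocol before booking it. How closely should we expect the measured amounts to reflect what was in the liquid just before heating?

Your measurement would mislead you if stopping or storage made or removed sugar, particularly if it did so differently for the two enzymes.

The enzymes may speed up briefly as the tubes warm. However, even a minute at five times the average digestion rate adds only 5/(24 × 60), or about 0.35%, assuming small tubes that heat quickly. Both then unfold irreversibly, so neither can resume overnight. Substrate binding might stabilise them somewhat, but is unlikely to bridge the gap from 65 to 95 °C.

Heat could also release material from the grass. Yet five minutes at pH 6 is far too mild to hydrolyse xylan appreciably, and readily soluble sugars have already had 24 hours to leach out and appear in your background. Any longer fragments loosened by heating have no active enzyme left to cut them, and the column separates them from xylose and xylobiose.

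Losses could come from reaction with albumin's amino groups or from phosphate-catalysed isomerisation. Both become important with longer heating or higher pH, but should be slight here. These small, neutral sugars have little affinity for coagulated albumin or ordinary filters, and liquid left in the pellet reduces the recovered volume without changing its concentration. Evaporation from closed tubes is negligible.

Overnight, the main threat would be microbes or enzymes carried in with the grass. Heating followed by 0.2 µm filtration deals with these well, and both sugars are chemically stable at pH 6. Anything consumed during the digestion itself was already missing before you heated it.

You should expect the measured amounts to reflect the liquid before heating to within a few percent, probably less than the scatter among your four tubes. I am confident that this handling will preserve any clear difference between the enzymes, so finalise the protocol as written and book the autosampler.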